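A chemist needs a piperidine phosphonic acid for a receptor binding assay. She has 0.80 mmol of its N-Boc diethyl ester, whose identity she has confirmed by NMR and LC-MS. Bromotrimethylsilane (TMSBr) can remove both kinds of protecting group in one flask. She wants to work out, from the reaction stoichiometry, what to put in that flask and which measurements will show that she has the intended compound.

Most people would first try TMSBr alone, trusting that an amine without added base stays protonated. Following the ethyl groups shows why that is unreliable.

Bromide displaces each ethyl group from oxygen, so n mmol of diester releases 2n mmol of ethyl bromide, here 1.6 mmol. Meanwhile, Boc cleavage exposes the nitrogen. Anhydrous silyl chemistry need not supply enough acid to protonate it, so N-ethylation can occur even at room temperature. Later evaporation cannot break the new bond, and extraction is unlikely to separate such similar products.

It follows that a competing nucleophile must be present from the start, in excess of 2n. The thiol of 3-mercaptopropyl silica serves, with triethylamine presumably helping it form a filterable thioether. Use them together, since base alone could promote N-ethylation.

The silica mass in grams is n multiplied by the thiol equivalents, divided by the loading in mmol/g. Four equivalents at 1.2 mmol/g therefore require 0.80 × 4 / 1.2 = 2.7 g.

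Combine that dry silica, the substrate and 3.2 mmol of triethylamine under nitrogen in enough dry acetonitrile to stir freely. Add 6.4 mmol of TMSBr dropwise at 0 °C, then warm to room temperature. Follow quenched samples by LC-MS until both esters and Boc are gone, adding more reagent if cleavage stalls. Filter, rinse with acetonitrile and evaporate. Hydrolyze the silyl esters in aqueous methanol for an hour, and recover retained product from the silica with the same solvent. Remove triethylammonium salts by ion exchange, since they mimic N-ethyl signals.

One ethyl group adds 28 mass units wherever it sits, so NMR must locate it. Methylene protons near 3.2 ppm indicate N-ethylation and call for more thiol and less time. Those near 3.9 ppm indicate remaining ester.

These amounts are reasoned estimates supported by only one compound family, so she should test a small portion first.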